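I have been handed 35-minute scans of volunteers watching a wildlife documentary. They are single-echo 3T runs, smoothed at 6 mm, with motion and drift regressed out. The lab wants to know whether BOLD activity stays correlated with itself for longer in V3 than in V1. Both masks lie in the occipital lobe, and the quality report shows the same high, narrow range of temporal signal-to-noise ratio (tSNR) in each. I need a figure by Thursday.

A hasty report would wrongly dismiss a slower V3 as a dropout artifact. That worry belongs near the sinuses, where poor signal in smoothed scans can apparently act as slow noise. Findings there are mixed, so I would check decay against tSNR. But my masks are occipital, with equally good signal, and the ordinary comparison stands.

I will take each region's median autocorrelation out to 100 seconds, fit a·exp(−bt) + c, find where it reaches 0.1, and compare the two times within participants.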